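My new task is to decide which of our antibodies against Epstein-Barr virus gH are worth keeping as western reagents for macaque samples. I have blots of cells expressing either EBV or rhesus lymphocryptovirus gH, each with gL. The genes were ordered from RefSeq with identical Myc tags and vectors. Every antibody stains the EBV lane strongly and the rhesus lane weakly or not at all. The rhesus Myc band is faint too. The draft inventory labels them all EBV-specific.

I cannot judge cross-reactivity until I know that the rhesus lane contains enough of the right protein. The faint Myc band suggests little antigen, and its origin suggests why. The original RefSeq gH contains three extra bases near codon 614, probably an assembly mistake. The frame stays open, but a cysteine disappears, a proline appears and expression drops severely. Extra lysate would only supply more of the altered protein.

The labels must therefore wait while I do the following.

1. I will trace both orders to their original submissions. Agreement with those, or with the supplier's design, is no independent check.
2. I will retrieve independent genomes, including the long-read sequence of the same rhesus strain. Failing that, I will have the gene sequenced from source DNA.
3. I will align both versions with several gH homologues and read every difference, because a high identity score conceals short faulty stretches.
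4. Wherever I see mismatches beside a gap, a lost conserved cysteine or a new proline, I will check the native DNA for a briefly shifted frame.
5. I will rebuild the rhesus construct to agree with the independent reads and conservation.
6. I will express old rhesus, revised rhesus and EBV gH with their gL partners, keeping vector and tag constant. I will blot dilutions starting from equal total protein and normalise unsaturated Myc signals to a total protein stain.

If that single replacement restores the band, it accounts for the shortage. Otherwise I will investigate transfection, gL, solubility and true species differences. The evidence for this defect covers one gene, with no fold change or tested mechanism, so I cannot assume equal yields afterwards.

Finally, I will retest each antibody against corrected rhesus gH and EBV gH at comparable Myc signals. Only antibodies that still miss a clearly present rhesus protein will be marked EBV-specific on westerns.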